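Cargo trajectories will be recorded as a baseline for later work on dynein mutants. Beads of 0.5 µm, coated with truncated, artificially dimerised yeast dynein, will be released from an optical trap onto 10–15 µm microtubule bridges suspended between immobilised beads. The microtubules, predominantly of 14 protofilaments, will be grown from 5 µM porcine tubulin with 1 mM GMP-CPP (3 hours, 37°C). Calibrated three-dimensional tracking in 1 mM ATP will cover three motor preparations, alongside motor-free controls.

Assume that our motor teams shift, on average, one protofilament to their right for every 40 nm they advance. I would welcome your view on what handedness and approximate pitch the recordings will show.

The straightforward expectation is a right-handed helix. A team that moves one protofilament to its right every 40 nm crosses all 14 in 14 × 40 = 560 nm, circling clockwise as seen from behind.

The lattice could alter this, because the protofilaments of a 14-protofilament GMP-CPP microtubule themselves wind around the axis, with a left-handed pitch of roughly 6,400 nm. To cancel or reverse the spiral, however, that twist would have to be about as tight as the motors' own. In fact, it takes back less than a tenth of a turn in 560 nm. Subtracting the rotation rates gives 1/560 − 1/6,400 turns per nanometre, or one turn in about 610 nm. An occasional 13- or 15-protofilament microtubule will add some spread without changing the handedness.

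The straightforward reading therefore holds. The recordings should show predominantly right-handed helices with a pitch of about 0.6 µm, or roughly 16 turns per 10 µm travelled, which is a sound baseline for mutants run on the same kind of track.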